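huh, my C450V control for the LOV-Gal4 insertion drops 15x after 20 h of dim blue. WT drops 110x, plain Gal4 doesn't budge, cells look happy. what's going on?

Most likely your C450V really is still sensing light. It can't form the cysteine adduct, but it still binds flavin, which can be photoreduced to the neutral semiquinone. That protonates N5, as the adduct does, and can trigger the same conformational change. Over 20 hours, even dim light could be enough.

Less likely, the flavin is making reactive oxygen that damages the fusion locally. Unchanged plain Gal4 and happy cells argue against heating or general toxicity.

For a better dark control, make Q513L, which disrupts the relay from flavin to Jα. C450A blocks the same step as C450V, so may leak too. Q513L doesn't lock every fusion, so check that both its lit and dark outputs resemble unlit WT after 20 hours. If not, try adding the Jα-stabilising G528A/N538E mutations and retest. Meanwhile, use unlit WT and illuminated plain Gal4.

Sequence the C450V prep if you haven't. To keep using it, try 3, 10 and 30 times less light, looking for a dose where WT switches and C450V barely moves.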